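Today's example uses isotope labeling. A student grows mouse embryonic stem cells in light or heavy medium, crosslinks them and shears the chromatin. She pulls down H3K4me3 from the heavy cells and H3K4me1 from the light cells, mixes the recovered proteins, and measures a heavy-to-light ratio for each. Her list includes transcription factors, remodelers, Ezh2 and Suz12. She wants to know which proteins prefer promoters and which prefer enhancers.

Before sorting those ratios, flag every PRC1 and PRC2 subunit by name as unreliable. Each ratio reflects the marks on all the chromatin a protein covers, wherever its peaks are annotated. Polycomb spreads around weakly active promoters, across regions where both marks are similarly low. So expect ratios near one, with Ezh2 and Suz12 tipping toward H3K4me1. Letting the stronger channel decide would give these promoter binders false enhancer labels, and swapping the isotopes would just sample the same chromatin again. Write "possibly around repressed promoters" beside them, and check ChIP-seq.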